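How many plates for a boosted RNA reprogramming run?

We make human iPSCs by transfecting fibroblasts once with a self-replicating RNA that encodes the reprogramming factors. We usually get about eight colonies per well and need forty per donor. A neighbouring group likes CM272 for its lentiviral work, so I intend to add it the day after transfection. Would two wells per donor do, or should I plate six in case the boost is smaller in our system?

Best answer: Plate at least five wells per donor without CM272, plus spares. Six treated wells could all be empty.

Your RNA has to keep replicating to supply the factors, and CM272 turns on type I interferon response genes, which oppose RNA replication. The drug helps the factors bind chromatin, but it cannot reprogram a cell that has lost them. Although it can roughly triple lentiviral yield, it can abolish colony formation when added after Sendai, another replicating RNA vector. Extra wells would all share that problem.

The Sendai evidence is thin, interferon is only the probable cause, and applying the warning to your replicon is a precaution. Here is how to proceed.

1. Size production from untreated yield alone. Forty colonies divided by eight per well gives five wells before any margin.
2. Titrate CM272 on spare fibroblasts, starting at 200 nM for 48 hours. Look for lower H3K9me2 relative to total H3 with growth preserved, since the window is narrow.
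3. Measure OAS1, MX1 and MX2 against vehicle. If they rise, budget for zero colonies from treated wells.
4. Limit the combination to a pilot of three drug wells and three vehicle wells from one donor, with sister wells for sampling.
5. Follow vector RNA and viability through the first week. If RNA falls relative to vehicle while cells stay healthy, suspect antiviral restriction rather than toxicity. Sample wells without antibiotic selection, which would kill cells that lose the vector.
6. Around day 30, divide colonies by cells seeded and compare the arms.

Do not count on pretreatment and washout. That schedule is untested, and antiviral genes are already on after 48 hours of exposure. If you want the drug's benefit without integration, move to episomal plasmids and treat after transfection.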